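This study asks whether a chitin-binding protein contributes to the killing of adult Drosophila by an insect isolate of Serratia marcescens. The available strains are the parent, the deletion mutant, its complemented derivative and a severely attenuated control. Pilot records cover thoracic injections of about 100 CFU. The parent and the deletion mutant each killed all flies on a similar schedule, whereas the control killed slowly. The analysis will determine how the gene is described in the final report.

The pilot cannot establish dispensability, because fully lethal doses can conceal mild defects while still revealing severe ones. We will therefore titrate the parent downward in threefold steps to 90–95% mortality. Strains will be compared at that dose and threefold above it, using plate-verified inocula, over 50 flies per group and about four days of observation, repeated with independent cultures. For each dose, we will report log-rank tests against the concurrent parent, time to death and final survival. Attenuation confined to the lower dose will suggest a smaller contribution.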